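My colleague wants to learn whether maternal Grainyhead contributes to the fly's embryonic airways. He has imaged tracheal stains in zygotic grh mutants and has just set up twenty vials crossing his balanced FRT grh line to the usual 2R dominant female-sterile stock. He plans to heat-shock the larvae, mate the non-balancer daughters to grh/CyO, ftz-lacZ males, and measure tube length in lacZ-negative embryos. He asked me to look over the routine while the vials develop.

These vials are very unlikely to supply the daughters he wants. The widely used 2R ovoD chromosome is lethal over grh alleles, regardless of FRT matching. Disruption of grh by the transgene is probable but unproven. He can verify the incompatibility with unshocked crosses to independent alleles, looking for the third of adults that should carry no balancer. He should not resort to X-ray recombination, which is suspected of disturbing patterning.

I recommend restarting with a visible germline marker.

1. Mate hsFLP; FRT42D grh/CyO virgins with FRT42D ubi-GFP males.
2. Shock the larvae at 37°C, starting with one to two hours daily for two days.
3. Keep non-Curly virgins and provide males without GFP. Use wild-type males for purely maternal loss, and grh heterozygotes to eliminate zygotic function too in half the clone offspring.
4. Pick young GFP-negative embryos by hand, judging them against fluorescent and nonfluorescent stocks, then age and fix them. Only homozygous mutant germlines leave GFP out of their eggs.
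5. Verify that eggs from unshocked sisters are essentially all fluorescent.
6. Measure the negative fraction in a small collection, since nonrecombinant germlines keep producing eggs. Multiply it by the fraction recovered at the desired stage, and divide the target number by that product to get the sorting load. Combine stains to save material.

His scoring rule also needs replacing. Embryos without maternal grh may show no ftz-lacZ stripes even when they carry the balancer, so he could overcount nulls as much as twofold. He should check for staining in half the sorted embryos at a suitable stage. A shortfall means validating another marker or reporting the zygotic genotype as unknown.

Before attributing any airway defect to grh, he should use deficiency fathers and an independent maternal allele, because paternal tests cannot rule out linked maternal-effect mutations. He should compare equal stages and describe mild cases alongside severe ones.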